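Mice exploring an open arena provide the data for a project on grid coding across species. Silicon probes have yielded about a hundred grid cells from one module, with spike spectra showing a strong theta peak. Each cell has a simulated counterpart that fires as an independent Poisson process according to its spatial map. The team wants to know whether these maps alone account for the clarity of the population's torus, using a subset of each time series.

Analyze recording and simulation with both random and highest-activity time points, and treat an oscillating control likewise. The reason follows from how spikes arise.

Approximate a real cell's expected count as λ = f(x)m(t)Δt, where f is its map, m is a shared rhythm, and Δt is bin width. Poisson noise relative to that count is 1/√λ. High population activity tends to pick out large m, where patterns are reliable. Random sampling admits noisy troughs, obscuring the torus.

In the plain simulation, m equals one. Summed expected activity varies little with position, so unusually active bins mostly reflect chance spikes. Selecting them concentrates noise, and random sampling works better.

Accordingly, take 15,000 movement vectors by each rule and compute homology through H2 with identical preprocessing. For the control, set m to a rectified sum of cosines at the measured spectral peaks, normalized to mean one. Report every combination over about 20 repeats.

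This mechanism is likely but unproven, and the limited evidence comes from rats. Check whether the ranking actually reverses in your mice.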